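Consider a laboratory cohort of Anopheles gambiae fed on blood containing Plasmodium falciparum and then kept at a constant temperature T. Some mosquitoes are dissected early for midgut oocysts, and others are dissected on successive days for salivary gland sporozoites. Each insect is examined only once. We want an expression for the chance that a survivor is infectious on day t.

A positive gland requires three events. Oocysts establish, with probability O(T). Given establishment, the infection eventually reaches the glands, with probability C(T). Given success, it arrives by day t, with probability F(t,T). Multiplying gives p = O × C × F.

As time passes, F approaches one, so C equals plateau gland prevalence divided by O.

Using oocysts alone assumes C = 1. That nearly holds at moderate temperatures, but above 28 °C established infections increasingly fail, and by 30 °C most appear to. Faster development changes only F, so estimate C separately at every temperature.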